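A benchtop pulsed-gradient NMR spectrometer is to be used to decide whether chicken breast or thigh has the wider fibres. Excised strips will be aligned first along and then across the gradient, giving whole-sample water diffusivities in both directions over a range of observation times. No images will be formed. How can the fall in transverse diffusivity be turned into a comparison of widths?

Water initially moves with free diffusivity D0, then slows as it meets membranes of permeability κ. These define a length, ℓ = D0/(2κ), and a time, τ = ℓ²/D0. For fibres of width a, the random permeable barrier model expresses membrane density as ζ = 2ℓ/a. Rearranging gives a = 2√(D0·τ)/ζ and κ = √(D0/(4τ)).

The measured curve is D0 times a function of t/τ and ζ. Impose too large a D0, and τ and ζ must supply extra hindrance to reach the same data, so fitted width falls while κ rises. Too small a D0 reverses both. Borrowing the longitudinal diffusivity can therefore bias widths that still look sensible. The formula also shows that confining τ ties κ to D0, and freeing τ leaves κ unstable, so it merits no physiological reading.

Hence fit each strip with all three parameters free, and find the mean ratio of D0 to longitudinal diffusivity. The 0.9 known from one human scanner may not transfer here. Refit at ratios of one, your mean and something lower. Declare one cut wider only if free and fixed fits all agree, quoting the difference under each.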